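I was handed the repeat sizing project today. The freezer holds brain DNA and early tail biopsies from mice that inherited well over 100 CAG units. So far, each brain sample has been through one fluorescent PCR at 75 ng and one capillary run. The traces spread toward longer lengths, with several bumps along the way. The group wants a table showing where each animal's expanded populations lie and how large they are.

My first thought is to fit the existing traces, since 10,000 genomes sounds ample. But bumps like these can change position and height between PCRs of the same DNA. Perhaps few long templates get copied early. The sampling coefficient of variation is about 1/√(Nef), for N copies, amplifying fraction e and peak share f. A 10% peak would vary by about 3% if everything amplified, and about 30% if one template in a hundred did. DNA mass cannot tell me e. The cause is unsettled and the direct evidence is slim, so I need to measure the variation here.

Above all, every animal needs independent reactions. I will work in this order.

1. I will pilot about eight PCRs on a few typical samples, and reinject one product repeatedly to see the instrument's contribution.
2. I will run at least three to five PCRs per mouse, each with its own capillary run, or n = (s/d)² if that is larger. A pilot standard deviation s of 1.5 repeats and a target standard error d of 0.5 would require nine.
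3. I will get inherited length and baseline width from the tails, expecting a standard deviation near two repeats at 120 units. Individual stutter teeth are not populations.
4. I will normalize each trace to its total area and add Gaussians until they explain about 98% of it.
5. I will match components using a tolerance well below their spacing, then list mean position, height and area, their standard deviations, and how many reactions showed each.
6. I will flag peaks that come and go or disappear on averaging. If few remain, the group gets the averaged distribution and expanded fraction.

Finally, I will repeat some samples with threefold more DNA, where real peaks should stay put. Known mixtures of two lengths will show how much I undercount longer alleles.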